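Infected mice lacking either CD4 or CD8 T cells can die more often than mice lacking both. Nobody knows why, though possibly the remaining subset does harm once the other no longer holds it back.

I also read that a kinase can ignore a protein fragment made in bacteria, yet readily label a shorter piece of it, possibly because the longer one misfolds. These cases share a pattern: further removal restores what partial removal lost.

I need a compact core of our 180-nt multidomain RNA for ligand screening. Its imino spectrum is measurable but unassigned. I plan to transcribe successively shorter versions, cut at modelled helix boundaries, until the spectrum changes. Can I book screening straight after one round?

That schedule lets one failure speak for every larger deletion, although leftovers can spoil a sound remainder. My counterpart of the unrestrained T cells, or the kinase substrate's extra length, is half a severed helix, which probably finds new partners. I could end up screening a needlessly long RNA.

Native folding can return in shorter fragments. Limited evidence adds something neither analogy predicts: it can hinge on one or two terminal nucleotides that models and probing overlook. So I'll schedule three rounds before screening. First comes a ladder trimmed 10 nt at a time from both ends, scored against full length for new and missing imino peaks. Next come asymmetric cuts, including some shorter than the failures. Last, I'll move one end by single nucleotides, keeping the shortest fragment with every core peak and no extras.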